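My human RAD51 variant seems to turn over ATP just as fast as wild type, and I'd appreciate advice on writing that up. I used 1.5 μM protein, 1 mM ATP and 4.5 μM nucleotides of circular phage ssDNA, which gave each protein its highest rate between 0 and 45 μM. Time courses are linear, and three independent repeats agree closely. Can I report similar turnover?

Yes, you can. Matching rates mislead when surplus ssDNA pushes wild-type RAD51 past its activity peak and down toward a slower variant. Your reactions contain 4.5/1.5 = 3 nucleotides per protomer, and both proteins are at their best there, so the comparison is fair.

Divide each slope, in micromolar ATP per minute, by 1.5 μM to obtain turnover. Report both means and the variant-to-wild-type ratio with its confidence interval, along with the reaction concentrations. Describe the result as similar ssDNA-stimulated turnover at 1 mM ATP. That claim needs no further DNA series.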